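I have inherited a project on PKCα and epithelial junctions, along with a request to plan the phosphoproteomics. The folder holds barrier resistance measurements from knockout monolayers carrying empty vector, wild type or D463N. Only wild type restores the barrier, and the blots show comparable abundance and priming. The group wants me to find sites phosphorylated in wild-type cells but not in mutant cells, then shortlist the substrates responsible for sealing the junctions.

First I need to repeat the barrier assay with D463H beside the existing constructs, all at matched levels. A substrate hunt presumes that sealing needs phosphorylation, and one failed mutant cannot tell me that. Priming does not guarantee that D463N still binds its partners. Its ATP affinity is down more than a thousandfold, against about a hundredfold for the equally inactive D463H, which better preserves wild-type behavior.

That pattern has not held uniformly across labs, so I will check it here. I will measure ATP and ADP affinities by titration, and follow dephosphorylation, degradation and partitioning in 1% Triton X-100 after 0, 4 and 24 hours of 500 nM PMA.

If D463H seals the monolayer, my shortlist could have been full of real but irrelevant phosphosites. I would look at binding partners instead, after checking at endogenous expression whether this gain-of-function allele overshoots. If neither mutant seals it, one is regulated normally, and acute inhibition agrees, I will book the mass spectrometer and use that mutant as the comparator.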